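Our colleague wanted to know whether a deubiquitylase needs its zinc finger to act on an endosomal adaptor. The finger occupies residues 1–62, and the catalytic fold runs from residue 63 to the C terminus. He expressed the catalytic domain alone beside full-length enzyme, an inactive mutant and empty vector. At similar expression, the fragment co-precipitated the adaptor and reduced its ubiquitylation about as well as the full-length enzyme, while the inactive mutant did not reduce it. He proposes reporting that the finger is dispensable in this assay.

His reading is sound. Cutting an enzyme down to its catalytic domain causes trouble when the cut discards something besides the domain under test, such as a disordered linker that helps hold the substrate. A failure then gets blamed on the wrong piece. Conserved-residue mutants can mislead in the same direction by leaving a damaged domain attached to the enzyme.

Here the finger ends at residue 62 and the catalytic fold starts at residue 63. There is no intervening segment to lose, and no altered finger remains. His fragment therefore lacks exactly the part he asked about. It also works, so there is no unexplained loss of function to investigate. He measured binding and modification separately, matched expression, and used controls that tie the drop in ubiquitylation to the introduced enzyme.

He can write up the result as proposed, with no further constructs. The statement should specify this adaptor and overexpressed protein, since the finger could still matter for other substrates or at endogenous levels.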